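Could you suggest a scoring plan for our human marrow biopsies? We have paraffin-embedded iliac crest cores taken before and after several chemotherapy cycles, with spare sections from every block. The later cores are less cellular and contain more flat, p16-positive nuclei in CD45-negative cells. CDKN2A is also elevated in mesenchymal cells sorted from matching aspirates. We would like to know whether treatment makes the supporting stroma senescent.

The usual approach is to count every flat, CD45-negative, p16-positive cell as stromal, but adipocytes fit that description too. Fat often expands as marrow empties, so this count can climb without any change in stroma. Your aspirate result leaves the question open, since few mature fat cells survive preparation and sorting.

Put your effort into establishing who owns each nucleus. Combine p16 with perilipin and a validated LepR antibody, then inspect confocal stacks to distinguish nuclei within an adipocyte's rim from those pressed against it. Keep separate tallies for adipocytes, LepR-positive stroma lacking perilipin, and remaining cells.

For every core, record each population's density and its p16-positive fraction. Also divide its positive count by all positive cells to see where the signal lies. Compare each patient's paired cores, examining women and men separately. Only a rise in the stromal fraction staining positive would support your hypothesis.

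Adipocytes dominate this signal after repeated marrow ablation in mice, but that is narrow evidence. Your counts will show whether it extends to these patients.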